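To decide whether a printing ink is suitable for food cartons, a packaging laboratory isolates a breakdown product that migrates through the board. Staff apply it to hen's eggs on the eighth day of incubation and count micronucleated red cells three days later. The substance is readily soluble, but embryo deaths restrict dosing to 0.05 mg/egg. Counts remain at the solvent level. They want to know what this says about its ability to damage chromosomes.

Let T be the highest tolerated dose and M the lowest dose that detectably induces micronuclei. Detection requires T ≥ M. With T below 1 mg/egg, unchanged counts may merely mean T < M.

The remedy is to raise T. Dosing once on day 9 can multiply it roughly two- to tenfold, whereas repeated applications bring no known detection gain. Since that factor rests on little evidence, measure T again, searching beyond 10 × 0.05 = 0.5 mg/egg. Before concluding anything, test at least three doses up to the new T, with controls, and collect blood on day 11.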